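Can a structure be present without its signature? Peptide β-sheets usually give an X-ray scattering peak at 4.8 Å, but some give one near 6 Å instead, possibly because they pack differently, and are wrongly declared absent. A test built around one form can overlook another.

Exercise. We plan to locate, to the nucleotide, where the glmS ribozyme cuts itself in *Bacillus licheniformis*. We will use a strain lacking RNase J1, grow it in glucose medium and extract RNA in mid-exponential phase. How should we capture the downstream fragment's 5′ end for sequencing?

Solution. Ask which forms each capture method accepts, since the rest will seem not to exist. Standard adapter ligation requires a 5′-monophosphate, and this ribozyme leaves a hydroxyl. Like the unusual sheet, the true end would give no signal where expected.

A misleading signal may appear nearby, for a reason the analogy cannot supply. In J1-deficient *B. subtilis*, an unidentified activity trims two nucleotides from this end, leaving a monophosphate. The peak falls at +3, the third nucleotide after the cut, while +1 is essentially blank. In a relative, this is only a suspicion.

Therefore use end-enriched sequencing with cDNA circularization, which ignores phosphorylation, and run a monophosphate library alongside. If the same trimming occurs, the first should recover an end two nucleotides upstream of the second's peak. Measure that offset before applying any correction.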